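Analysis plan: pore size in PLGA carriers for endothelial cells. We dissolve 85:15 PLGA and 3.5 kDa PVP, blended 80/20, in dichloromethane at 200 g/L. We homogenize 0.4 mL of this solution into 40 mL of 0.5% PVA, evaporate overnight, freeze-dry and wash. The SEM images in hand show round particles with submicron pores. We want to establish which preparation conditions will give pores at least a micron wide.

The first variable will be oil-to-water ratio. Our 1% v/v is at or below estimated dichloromethane saturation (1–1.5%), but pore size peaks somewhat above saturation, around 2–2.5%. From about 3%, pores become small or disappear, so we will not fit a rising trend. Holding everything else constant, we will inject 0.6, 0.8, 1.0 and 1.2 mL into separate 40 mL baths, measure several particles per batch by SEM, and select the peak. This also checks the window, which has limited supporting evidence, under our own conditions.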